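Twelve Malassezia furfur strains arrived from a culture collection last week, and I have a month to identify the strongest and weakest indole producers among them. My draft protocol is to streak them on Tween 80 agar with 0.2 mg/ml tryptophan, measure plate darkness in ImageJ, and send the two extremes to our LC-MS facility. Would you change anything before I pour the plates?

Replace the Tween 80 agar with peptone-free mDixon, made from 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. With so little tryptophan, your original plates could make a productive strain look like the weakest. Strains differ in their response to the base, and carbon and inorganic sulfur matter alongside nitrogen.

Pour plates at 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, leaving some uninoculated. Image after four and eight days at 30 °C. In ImageJ, measure colonies and nearby agar, subtract each strain's zero-dose value, and use unsaturated images.

Next, restreak the lightest strains on sulfate-containing glucose, salts and lipid minimal agar, and wait about ten days. Any that darken are medium-dependent producers.

Meanwhile, grow the contenders in broth for seven days and compare supernatant OD400, minus the blank, per unit of culture OD600. Send the facility samples grown with and without tryptophan. Your weakest strain should show comparable growth, little colour on either base and low levels of your target indoles.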